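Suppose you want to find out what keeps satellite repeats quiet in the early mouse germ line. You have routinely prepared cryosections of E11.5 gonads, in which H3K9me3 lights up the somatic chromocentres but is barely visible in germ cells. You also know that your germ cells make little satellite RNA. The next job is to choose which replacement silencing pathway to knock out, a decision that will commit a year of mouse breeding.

Before you look for a replacement, establish that anything needs replacing. These germ cells generally keep H3K9me3, but ordinary fixation can conceal it while leaving the neighbours bright. You might blame overfixation and reach for retrieval, yet it is additional fixation that preserves the signal. Put 4% paraformaldehyde on your washed sections for 30 minutes at 37 °C, rinse, and stain again. Then compare both cell types in nuclear spreads from fresh tissue. Unless both preparations show loss, H3K9me3 stays on your list of candidate silencers.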